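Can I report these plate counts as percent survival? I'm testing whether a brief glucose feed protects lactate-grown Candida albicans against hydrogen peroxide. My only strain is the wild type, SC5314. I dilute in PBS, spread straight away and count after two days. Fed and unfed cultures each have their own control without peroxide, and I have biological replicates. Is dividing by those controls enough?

Best answer: Yes. That division becomes unreliable when the diluent kills cells, and kills different proportions after different treatments. This is a concern with trehalose-deficient tps1Δ cells, which seem to suffer hypoosmotic shock in PBS, and potentially with other fragile mutants. You are using only the wild type, which makes trehalose normally and tolerates routine PBS dilution, so keep your protocol. Convert the counts to colony-forming units per ml, calculate 100 × challenged/control for each culture, and compare fed with unfed cells at the same peroxide concentration.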